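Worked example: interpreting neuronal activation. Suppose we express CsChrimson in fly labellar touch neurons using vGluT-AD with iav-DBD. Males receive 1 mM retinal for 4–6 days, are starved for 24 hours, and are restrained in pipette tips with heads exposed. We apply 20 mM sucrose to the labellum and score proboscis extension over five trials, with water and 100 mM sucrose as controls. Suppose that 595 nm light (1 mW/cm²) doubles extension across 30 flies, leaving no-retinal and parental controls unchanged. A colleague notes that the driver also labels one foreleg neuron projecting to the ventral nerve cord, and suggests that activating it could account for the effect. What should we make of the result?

I first ask whether the light itself could be responsible, through vision or warming. The no-retinal and parental flies receive the same light and do not change, and 1 mW/cm² provides very little heat, so the effect appears to need functional CsChrimson in the labelled cells.

Those controls cannot separate the labellar neurons from the foreleg neuron, so I take the colleague's suggestion seriously. Amber light passes through a pipette tip, and I would not assume that the enclosed leg escapes activation. Leg input can also reach feeding circuits, as tarsal sugar responses show.

But what would this one cell have to do? It would need to account for most of a doubling in the response to sugar applied to the labellum. Its iav expression suggests a mechanosensory cell, probably a chordotonal neuron reporting joint movement or vibration, and it projects to the ventral nerve cord, so it would need an ascending relay with a strong appetitive effect. Nothing here points to that. The labellar neurons, by contrast, lie in the organ being stimulated and project to the subesophageal zone, where taste input and proboscis control meet. The leg explanation is possible, but it is much less likely.

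I would read the result as good evidence that activating the labellar touch neurons enhances proboscis extension to weak sucrose, and mention the foreleg cell when describing the driver. Repeating the test with the forelegs removed or shielded would address it directly, but I would not hold up the conclusion for that.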